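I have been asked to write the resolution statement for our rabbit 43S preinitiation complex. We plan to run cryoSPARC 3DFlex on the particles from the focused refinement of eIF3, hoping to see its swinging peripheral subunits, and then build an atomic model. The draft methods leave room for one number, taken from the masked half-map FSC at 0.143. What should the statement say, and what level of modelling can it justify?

I can't write this from the masked curve alone. Some 3DFlex reconstructions have a clean tightly masked FSC while the unmasked FSC shows spurious correlation at high resolution, probably from overfitted background noise that the mask excludes. Quoting one number could mean vouching for detail that we shouldn't refine against. The eIF3 core of human 48S does this in the closed state, yet the open state supports refinement throughout, so I can't predict how our rabbit particles will behave.

First I need both half-maps from 3DFlex and both from the focused refinement, using the same particles. I'll plot the unmasked and tightly masked FSC for each pair all the way to Nyquist. I'm looking for a high-resolution plateau or rise confined to the unmasked 3DFlex curve, and I'll write down where it starts.

Next I'll compare the densities, especially at the periphery. A map with that warning can still show mobile subunits far better than focused refinement, so throwing it out could cost us what we came for.

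If the pattern is there, I'll estimate the local resolution of those subunits and low-pass filter the 3DFlex map slightly coarser, staying well away from the onset. Supposing 6 Å subunits and an onset near 4 Å, I'd use 7 Å. Only the mobile subunits would go into that map, starting from known or predicted structures. We'd build the rest into the focused map and refine the whole model against it. I shouldn't claim that this beats refining everything against 3DFlex, only that it is a usable way to proceed.

So the statement waits for all four curves. With clean unmasked curves, I'll quote the resolution of whichever map has the better density, and we'll model into that. With the anomaly in 3DFlex alone, I'll quote the focused map's resolution, report the onset, and give the filter cutoff used for building the mobile subunits.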